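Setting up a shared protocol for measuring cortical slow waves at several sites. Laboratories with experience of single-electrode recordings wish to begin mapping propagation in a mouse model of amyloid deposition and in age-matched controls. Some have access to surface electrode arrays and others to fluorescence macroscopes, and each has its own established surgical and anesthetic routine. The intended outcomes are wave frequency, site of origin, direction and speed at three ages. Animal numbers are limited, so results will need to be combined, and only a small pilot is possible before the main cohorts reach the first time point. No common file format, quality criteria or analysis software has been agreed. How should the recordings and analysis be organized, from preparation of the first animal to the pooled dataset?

Standardize the preparation, have every site record both genotypes, and analyze everything centrally. Pool the genotype differences measured within each site, since absolute speeds from electrodes and imaging will differ.

1. Fix the design first. Use one line, littermate controls, both sexes, blinded codes and ages spanning deposition, such as 3, 6 and 12 months. Make frequency the primary outcome, since it transfers best between methods.
2. Agree on one anesthetic, because depth can outweigh genotype. I'd use about 1% isoflurane, adjusted to give slow oscillations without burst suppression. Hold mice at 37 °C, log breathing, stabilize for 30 minutes and record for 20. Natural sleep is better if every site can manage it.
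3. Cover the same cortex, registered to bregma and lambda. Aim for at least 32 electrodes spaced about 0.5 mm apart, with a 0.1 Hz high-pass, sampled at 1 kHz for field potentials or 5 kHz or more for multi-unit activity. Image one indicator at 50 fps or more with hemodynamic correction. Include an identically placed field electrode everywhere as a common reference point.
4. Pilot two or three wild-type mice per site, with simultaneous imaging and array recording at one, adding amyloid mice there if possible. Downsample those movies to the electrode positions to expose spacing bias, and test the software on simulated waves of known speed.
5. Store full-resolution raw data as NWB files, with coordinates, sampling rates and anesthetic logs. Photograph each preparation with a scale and orientation mark to catch mirrored maps.
6. Run one versioned pipeline, such as Cobrawap, on a common spatial grid. Report median speeds and circular statistics for direction. Count colliding waves separately, and flag origins at the edge, which may lie outside the field. Coarse grids can make complex waves look planar and faster, so if amyloid fragments waves, even a common grid could bias the genotypes unequally. At each age, downsample both genotypes' movies in steps, redetecting waves each time. Trust a speed ranking only if it holds toward finer spacing and with a second onset detector.
7. Freeze quality criteria before unblinding, for example 80% usable channels, 100 waves and stable physiology. Review uploads weekly.
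8. Fit a mixed model with genotype, age, their interaction, sex and site, plus a random effect for animal. Check that results survive dropping each site.

If the methods disagree on propagation, or the speed ranking changes with spacing, pool frequency and report the other outcomes by method and spacing.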